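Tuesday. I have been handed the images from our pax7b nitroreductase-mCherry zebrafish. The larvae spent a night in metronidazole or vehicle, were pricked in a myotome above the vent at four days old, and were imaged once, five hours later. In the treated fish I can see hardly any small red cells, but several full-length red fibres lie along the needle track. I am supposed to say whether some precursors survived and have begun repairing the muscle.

I should leave these fibres out of the repair count and describe them as probably injured fibres that took up mCherry from ablated cells. Dying precursors apparently release protein that enters damaged fibres, so redness need not mean fusion at any time. Uptake is only an inference, and one image cannot exclude earlier labelling. These fibres demonstrate neither survival nor regeneration. Next time I will follow the same myotomes from before wounding through day three, exclude pre-existing and early, fading label, and count only lasting label gained from about one to two days.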